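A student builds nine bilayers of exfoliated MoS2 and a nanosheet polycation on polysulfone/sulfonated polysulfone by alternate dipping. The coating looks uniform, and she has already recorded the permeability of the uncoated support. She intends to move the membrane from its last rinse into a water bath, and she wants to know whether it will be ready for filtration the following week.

Question 1: What could go wrong in the bath?

The never-dried coating could peel away, since electrostatic attraction alone may not retain it.

Question 2: What should she do first?

She should dry it at 60 °C for 10 minutes and then immerse it. Evidence for improved adhesion is only visual, so she should compare soaked dried and undried coupons for shedding.

Question 3: Why should she stop so soon?

Dehydrating the support collapses its pores. Brief drying with a nanosheet polycation sacrifices only about a fifth of the permeability.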